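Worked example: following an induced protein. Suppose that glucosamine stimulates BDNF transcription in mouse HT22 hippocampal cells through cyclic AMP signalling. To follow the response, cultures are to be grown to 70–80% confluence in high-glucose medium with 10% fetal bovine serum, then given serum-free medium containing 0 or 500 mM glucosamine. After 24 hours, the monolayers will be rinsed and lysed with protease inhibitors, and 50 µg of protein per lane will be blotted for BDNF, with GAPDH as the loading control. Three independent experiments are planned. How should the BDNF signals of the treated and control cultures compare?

I start by picturing an HT22 cell at the medium change. It has been living at roughly 300–350 mOsm/L, and 500 mM glucosamine adds about 500 more, or close to 1,000 if it is the usual hydrochloride salt. Within seconds to minutes, water rushes out and the cell shrinks to perhaps half its volume or less. Its cytoplasm becomes crowded and salty, and translation largely stops. Unless the hydrochloride has been neutralised, the medium also turns acidic.

Over the next few hours, the cell tries to recover its volume by importing ions, but a roughly threefold or fourfold rise in osmolarity is far beyond what it can accommodate abruptly. Glucosamine that enters is phosphorylated, consuming ATP and disturbing glycosylation, and there is no serum to support survival. At a few millimolar, I would regard toxicity as something to check, with abundant glucose competing for uptake. At 500 mM, the osmotic injury alone should be lethal. Even if cyclic AMP rises, the cell cannot turn that signal into much new BDNF.

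By 24 hours, I expect most treated cells to be dead or detached, and the rinse will remove them. The controls experience only serum withdrawal and should fare much better. I doubt that the treated dishes would readily yield 50 µg per lane, and pooling them would only concentrate damaged remnants. GAPDH cannot correct for this, since it too leaks from dying cells.

I therefore expect a weak or absent BDNF signal from the treated cultures, probably with poor GAPDH, and no interpretable induction. I would first check whether 500 mM is a unit or stock-concentration error. Then I would test roughly 0.5–10 mM in pH-adjusted medium, with an osmotically matched control and a viability measurement. At a tolerated dose, the proposed mechanism would predict more BDNF than in the controls.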